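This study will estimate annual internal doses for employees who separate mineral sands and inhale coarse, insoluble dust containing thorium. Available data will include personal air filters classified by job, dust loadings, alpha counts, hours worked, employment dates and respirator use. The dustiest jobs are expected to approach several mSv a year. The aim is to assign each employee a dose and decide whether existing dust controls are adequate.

Air-based estimates for the most exposed employees will be cross-checked by bioassay wherever the signal should be detectable. In such workers, bioassay can imply intakes several times those assigned by job group, so air records alone may understate dose. The cause is unresolved, and no outside ratio will be used as a correction factor.

To prepare the comparison, filter activity will be divided by (1 − loss/100), where percentage loss is 30.3L − 4.90L² + 0.283L³ and L is loading in mg/cm². Any filters analysed by digestion and mass spectrometry will be exempt. Intake will equal arithmetic mean concentration multiplied by hours and breathing rate, initially 1.2 m³/h for light work or 1.7 for heavy work. Geometric means will be avoided because they understate cumulative intake.

Groups whose geometric standard deviation reaches 2.5 will be reviewed, and highly exposed individuals will be sampled repeatedly. Where samplers are unsuited to coarse dust, an inhalable-convention design will be tried first.

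Corrected records will be used to predict urinary thorium. If detection is feasible, about five highly exposed employees and a set of unexposed controls will each supply two or three 24-hour urines for ICP-MS. Background-corrected excretion divided by the ICRP prediction for 1 Bq/day over the individual's exposure period will give intake in Bq/day.

The base case will assume Type S absorption, a 10 µm activity median aerodynamic diameter, nose breathing and 1.7 m³/h. Sensitivity analyses will cover 5 and 15 µm, mouth breathing and dissolution rate. Both intake and dose will be reported, because finer dust or mouth breathing reduces the intake gap while raising dose per becquerel. Neither method will be treated as the truth.

Corrected air sampling alone will suffice for groups that would remain far below action levels despite a severalfold error. Elsewhere, rough agreement will lead to occasional rechecks, and lower bioassay estimates will prompt examination of respirator use and solubility before any dose reduction. Consistently higher estimates will trigger tighter dust controls and investigation of samplers and particle size.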